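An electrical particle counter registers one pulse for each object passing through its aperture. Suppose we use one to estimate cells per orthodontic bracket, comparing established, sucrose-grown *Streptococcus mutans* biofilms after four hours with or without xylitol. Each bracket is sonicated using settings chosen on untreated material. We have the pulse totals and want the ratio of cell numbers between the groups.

If N cells form objects averaging m cells each, the count is C = N/m. For treated (t) and untreated (u) samples, it follows that

Ct/Cu = (Nt/Nu) × (mu/mt).

The measured ratio is correct only when mt = mu. Xylitol can raise mt by making biofilms resist sonication, apparently through lectin binding to matrix glucans. Doubling mt would halve the ratio without removing any cells. This bias is predicted, so check microscopically. Lengthen sonication until the most cohesive group yields singles and pairs, confirm that controls remain undamaged, and apply that duration throughout.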